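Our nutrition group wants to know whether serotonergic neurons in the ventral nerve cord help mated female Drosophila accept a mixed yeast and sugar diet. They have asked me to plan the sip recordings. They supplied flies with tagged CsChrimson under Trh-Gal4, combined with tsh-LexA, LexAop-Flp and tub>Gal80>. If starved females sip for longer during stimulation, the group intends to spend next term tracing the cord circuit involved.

A term of tracing would rest on these flies expressing only in the cord, and they may not. A few brain cells can remain labeled in this combination, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) groups. Judging by location, the SEL ones are sugar-responsive, and our diet contains sugar. Longer sips would belong to cord, SEL and PLP neurons jointly until we tested them apart. The evidence on those cells is thin and comes from males on sucrose, so I need to look at our females myself.

My plan has six steps, and the first matters most.

1. I will co-stain the effector tag and serotonin in several females from the behavioral cross, counting SEL and PLP cells in each brain. A brain that looks mostly dark at low magnification is not enough to exclude them.

2. I will add unrestricted Trh-Gal4 and Trh-Gal4 with tsh-Gal80 for comparison, remembering that the latter could share brain neurons with the supplied flies.

3. I will record fed females and females starved for roughly 24 hours, with unlit siblings and lit genetic controls. After titrating brightness, I will give two-second pulses on food contact, because cord serotonin also slows locomotion.

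4. I will score sip length separately from the gaps between sips. Approximately normal measures get Cohen's d, the mean difference over the pooled standard deviation. The rest get Cliff's delta, P(test > control) − P(test < control).

5. I will tabulate effect directions by genotype and feeding state. A reversal between lines will not prove a cord origin, because a brain subset can oppose the full brain population.

6. I will name every labeled group in the report.

Before anyone starts tracing, I will propose activating SEL neurons selectively, or removing the leftover brain expression and repeating the assay. Only an effect that persists in flies with demonstrably unlabeled brains would let me credit the cord.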